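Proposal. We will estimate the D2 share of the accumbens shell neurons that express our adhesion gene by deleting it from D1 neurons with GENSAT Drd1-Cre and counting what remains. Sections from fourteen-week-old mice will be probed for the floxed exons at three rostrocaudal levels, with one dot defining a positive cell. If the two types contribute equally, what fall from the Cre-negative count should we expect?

Review. This is measurement by subtraction, with one marker determining what is subtracted. Should that marker cover more than its name implies, the named population is awarded everyone else's share. Water testing has a counterpart: the Legiolert test counts brown or cloudy wells as Legionella pneumophila, so other bacteria that change the wells swell the apparent total.

Here every cell that loses signal will be booked as D1. Any loss in D2 neurons would thus make an evenly distributed gene look D1-enriched.

A selective deletion would roughly halve the count, background aside. However, this driver can remove a floxed transcript from most shell D2 neurons too, leaving only about a quarter of neurons positive. The mechanism is unsettled and the evidence concerns one gene, so allow for either outcome.

Please co-label Drd1 and Drd2, and take the D2 share directly from Cre-negative animals. If you keep the conditionals, process germline-null tissue with them, because a probe for the deleted exons can still mark about a fifth of null cells under your one-dot rule. Choose thresholds from the Cre-negative and null sections, score blind, and report (conditional − null)/(Cre-negative − null) separately for D1 and D2 cells.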